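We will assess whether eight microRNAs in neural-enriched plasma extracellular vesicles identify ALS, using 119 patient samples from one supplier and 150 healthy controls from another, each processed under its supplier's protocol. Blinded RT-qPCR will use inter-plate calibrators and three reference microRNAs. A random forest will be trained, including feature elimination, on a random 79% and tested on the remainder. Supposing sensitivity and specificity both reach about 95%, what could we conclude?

At face value, 95% sensitivity and specificity in about 56 held-out samples would suggest that the panel identifies ALS, particularly as feature elimination never saw the test set.

However, every patient comes from one supplier and every control from the other. Differences in collection tubes, time to centrifugation, spin speed and storage can change residual platelets, haemolysis and vesicle recovery enough to shift individual microRNAs severalfold. Reference microRNAs correct only shifts shared with the targets, while calibrators and blinding cannot undo what happened before the plasma arrived. The random test set carries the same supplier split, so a forest that learned only sample handling could score just as well. No statistical adjustment can separate the two, because supplier and diagnosis coincide completely.

We could therefore conclude only that the panel distinguishes these two collections, with the contribution of ALS unknown. Before claiming diagnostic accuracy, we will need to test the locked model on new patients and matched controls collected at the same sites under one protocol.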